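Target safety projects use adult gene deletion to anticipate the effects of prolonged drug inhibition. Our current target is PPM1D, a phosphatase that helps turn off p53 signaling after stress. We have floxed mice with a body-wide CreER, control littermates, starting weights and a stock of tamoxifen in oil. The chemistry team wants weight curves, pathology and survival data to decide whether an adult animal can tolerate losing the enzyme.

Settle the injection route before starting the main cohort. Removing a brake on p53 may make an ordinary procedure harmful. In mice with E3-dead MDM2, intraperitoneal tamoxifen in oil can cause severe intestinal injury, although the same doses under the skin are tolerated and recombine about as well. A similar effect here could wrongly condemn a drug target. The evidence is slim and confined to that allele, so test it in this line.

1. Obtain approval for a small pilot with both routes, each including mutants and Cre-positive wild types. Controls given a single route cannot uncover an injury that requires both the deletion and that route.
2. Give mice over 20 g a first dose of 3 mg, followed by 2 mg on each of the next three days. At 20 mg/mL, draw 150 µL and then 100 µL. Matching doses keeps the comparison fair.
3. Rotate subcutaneous sites across the back and look for leakage, because lost oil means lost drug.
4. Record weight and stool consistency daily, observing humane endpoints. Collect gut and spleen 5 and 10 days after the first dose for histology, p53 and p21, to distinguish a passing response from continuing damage.
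5. Measure deletion by allele-specific PCR, ideally with a Cre reporter. Better survival means little if fewer cells have switched.
6. Assay plasma lipase, ALT and AST, since a mouse of normal weight can have pancreatic or liver injury.
7. In the main cohort, include both sexes and tally male hernias separately, as tamoxifen can cause them at about two months. Recheck deletion at necropsy in case unswitched cells have taken over.

If illness follows only abdominal dosing at equal recombination, run the safety study subcutaneously and report the sensitivity. Illness by both routes points toward a real need for the enzyme.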